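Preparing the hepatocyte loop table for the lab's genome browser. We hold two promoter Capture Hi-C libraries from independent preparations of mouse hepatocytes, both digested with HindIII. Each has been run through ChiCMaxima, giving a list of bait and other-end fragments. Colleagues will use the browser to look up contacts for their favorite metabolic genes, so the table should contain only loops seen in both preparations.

1. Measure each call's distance to the other replicate's nearest same-bait call, because sparse sampling shifts peaks even in good libraries.
2. Choose a tolerance from those distances, typically 20 kb, and keep matches. Exact joining retains under 10% with ChiCMaxima. GOTHiC retains about half, without necessarily finding better loops.
3. Record exact and tolerant agreement with their denominators. Results vary between labs, so confirm the gain here.
4. Label entries as regions, since 20 kb cannot resolve individual enhancers.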